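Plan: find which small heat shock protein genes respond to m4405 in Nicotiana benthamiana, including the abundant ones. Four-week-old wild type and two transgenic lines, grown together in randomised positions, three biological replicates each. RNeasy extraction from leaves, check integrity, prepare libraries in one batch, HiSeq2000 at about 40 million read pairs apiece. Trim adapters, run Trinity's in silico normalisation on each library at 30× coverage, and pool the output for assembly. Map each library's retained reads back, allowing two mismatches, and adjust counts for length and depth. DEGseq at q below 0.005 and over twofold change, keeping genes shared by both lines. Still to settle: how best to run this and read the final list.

Use the normalised reads only for assembly, and map each library's full set of trimmed reads for counting. As planned, the list would miss abundant responsive genes.

Trinity's normalisation discards reads from transcripts above about 30× coverage. A transcript at 300× in wild type and 3,000× in a transgenic line would end up near 30× in both, erasing a tenfold induction. Adjusting for length and depth cannot restore this. Requiring agreement between lines will not help either, because both are flattened alike. At 40 million pairs, even moderately expressed genes will exceed the cap.

Quantify the full reads with RSEM or Salmon, which apportion reads among similar family members, and summarise to genes. Test the counts with DESeq2 or edgeR, since DEGseq's Poisson-based tests understate biological variation. Keep the q and twofold cutoffs, and require the same direction in both lines.

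Genes passing that analysis are good candidates for responding to m4405. Absence from a list built on retained reads says nothing about whether an abundant gene responds.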